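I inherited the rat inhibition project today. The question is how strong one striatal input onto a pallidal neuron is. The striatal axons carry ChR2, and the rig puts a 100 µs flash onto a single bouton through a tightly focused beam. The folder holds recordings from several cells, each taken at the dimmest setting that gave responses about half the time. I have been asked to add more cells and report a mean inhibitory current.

My first worry is that dim setting. With an electrode, a threshold stimulus still launches a whole spike. With light on the bouton, I could be getting a sluggish depolarization that frees just one vesicle. Discarding failures would not rescue the mean, because the successes themselves might be under half their proper size.

I don't know that these inhibitory terminals behave that way. The evidence is narrow, other labs' experience varies, and the mechanism is inferred. I'll look for long, scattered latencies in the old files and compare the amplitudes with miniatures.

The real test needs new recordings. For each bouton I'll climb from subthreshold energy, taking 80–100 sweeps per step and tracking failures, success size, latency and jitter. I'll take my number from the first level where size and failures have settled and onset is sharp. The old values stay out of the mean, since I can't place them on a plateau.

Brighter flashes could reach a neighbor, so I'll keep the spot small and walk it away in 2 µm steps. The response should be gone within about one diameter.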